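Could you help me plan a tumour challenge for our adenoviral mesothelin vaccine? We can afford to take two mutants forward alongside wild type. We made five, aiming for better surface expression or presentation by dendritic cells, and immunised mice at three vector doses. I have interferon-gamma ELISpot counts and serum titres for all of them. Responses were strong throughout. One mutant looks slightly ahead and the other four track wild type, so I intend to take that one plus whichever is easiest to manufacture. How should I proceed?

Settle the shortlist first, because your best antigen could be any of the five. A potent adenovirus can hide a variant's advantage across several doses. One unproven explanation is that dilution leaves fewer transduced cells, each still making ample antigen. The evidence is thin, so check your own panel as follows.

1. Prepare wild type and all five mutants as mRNA in lipid nanoparticles. Pilot wild type, starting at 1.5 µg intramuscularly as prime and boost. Choose a dose giving responses above background but clearly below your adenoviral ones.
2. Budget about ten mice per group, then refine this with n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold gain worth detecting. If s were 0.25 and F were 2, you would need about eleven, plus more to allow for five comparisons.
3. Immunise with the whole panel and measure responses against wild-type mesothelin, since that is what the tumour carries. Estimate each mutant-to-wild-type ratio with its confidence interval, separately for mRNA and adenovirus.
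4. For the mutants aimed at dendritic cells, transduce human monocyte-derived dendritic cells with each vector and wild type, paired within about six donors. Measure surface antigen and viability at 48 hours, and autologous T cell expansion if feasible. Mouse cells may miss an effect seen in human ones.
5. Shortlist mutants that win reproducibly in a sensitive comparison and are no worse in adenovirus. Eliminate a tied mutant only when the sensitive comparisons also exclude a worthwhile gain. Confirm the winners' folding with conformation-specific antibodies.

Then run the challenge with up to two winners in your intended vector, alongside wild-type and empty-vector controls. That experiment remains essential, because winning as mRNA proves neither better tumour protection nor a benefit in adenovirus.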